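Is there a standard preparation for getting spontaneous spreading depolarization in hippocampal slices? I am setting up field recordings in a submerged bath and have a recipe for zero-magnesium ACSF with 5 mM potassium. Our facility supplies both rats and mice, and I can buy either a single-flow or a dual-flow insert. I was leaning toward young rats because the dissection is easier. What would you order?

Order mice and the dual-flow insert, because those two choices largely determine success with that recipe. With solution running over and under the tissue, roughly four fifths of mouse slices should develop spreading depolarization within an hour. With single flow, expect nearer one fifth.

Young rats would mostly give you seizure-like events, in about 75% of slices, and few if any waves even with the better insert. To get waves from rats, use a true interface chamber or a focal potassium trigger. The percentages are not widely replicated, so tally your first batches.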